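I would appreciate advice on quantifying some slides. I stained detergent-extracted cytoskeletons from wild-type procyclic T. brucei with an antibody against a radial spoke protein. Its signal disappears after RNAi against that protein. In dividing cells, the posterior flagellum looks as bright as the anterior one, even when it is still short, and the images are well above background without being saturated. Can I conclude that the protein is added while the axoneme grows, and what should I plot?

Most people would start by comparing staining per micrometre in the two flagella, and that is the right analysis here. Equal brightness can mislead when it comes from an endogenous C-terminal fusion, where replacing the 3′ UTR or disturbing interactions may bring a late protein in early. You detected the native protein in wild-type cells with a specific antibody, so that concern does not apply and you need no additional lines.

1. Choose cells with two kinetoplasts and one nucleus, covering a range of new flagellum lengths. The posterior flagellum is the new one.
2. Trace each flagellum with the same line width, leaving out stretches where they overlap.
3. Subtract local background and divide the summed intensity by the length measured.
4. Divide the new flagellum's value by the old one's, and plot the result against new flagellum length.

If the points lie around one from short flagella to long, as your impression suggests, report that the protein is incorporated during axoneme assembly. Show an early and a late dividing cell beside the plot.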